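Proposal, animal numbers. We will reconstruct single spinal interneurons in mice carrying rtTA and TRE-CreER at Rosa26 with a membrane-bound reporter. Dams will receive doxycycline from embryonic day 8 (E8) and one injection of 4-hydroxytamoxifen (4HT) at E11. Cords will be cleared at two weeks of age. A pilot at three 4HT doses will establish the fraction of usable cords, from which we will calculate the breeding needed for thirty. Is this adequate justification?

Review. The calculation assumes that an inducible gene will still respond after sitting unused through early development. Such genes can lose their responsiveness during the wait, probably by epigenetic silencing, and then nothing that acts downstream can restore the output.

In this design the Tet promoter is idle until E8, and all three pilot arms vary a drug that needs the promoter's product. The usable fraction could be near zero throughout, leading you to request an enormous colony or abandon a workable line. For spinal cord this is a suspicion. In retina, however, these alleles label few or no cells when doxycycline begins after about E5, however generous the 4HT dose. Sparse labeling there needs a start at E2–E4, well ahead of 4HT at E10–E12.

Please compare start dates before estimating numbers. Counting from the plug, begin one group at E3 and another at E8, giving both 1 mg/mL in water until E12 and the same 4HT dose. Include doxycycline-only litters for background. If the promoter is losing inducibility, the E3 group should label clearly better. In that case, adopt E3, titrate 4HT on that schedule, and only then divide thirty by the usable fraction, drawing the cords from several litters.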